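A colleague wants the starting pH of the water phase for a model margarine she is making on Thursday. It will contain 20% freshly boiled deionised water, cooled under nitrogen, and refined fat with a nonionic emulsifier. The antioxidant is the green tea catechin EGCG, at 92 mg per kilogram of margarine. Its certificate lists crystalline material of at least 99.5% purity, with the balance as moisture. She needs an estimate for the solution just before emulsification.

Calculating from the active compound goes wrong when that compound is a minor part of a commercial blend and the remainder may contain acid. This certificate accounts for the whole powder as EGCG and moisture. There is no unexplained fraction, so the ordinary weak-acid calculation applies.

The aqueous concentration is 92 mg/kg divided by 0.20, or about 460 mg/L. With a molar mass of 458 g/mol, that makes 1.0 mmol/L. Her water has essentially no alkalinity or dissolved carbon dioxide to include.

For a weak acid that is only slightly dissociated, pH is approximately half of (pKa − log C), with C in mol/L. Taking the first pKa as roughly 8 gives half of (8 + 3), or 5.5. Well under 1% of the EGCG is ionised at that pH, so the approximation holds.

I will tell her to expect about pH 5.5, give or take a few tenths for the choice of pKa. She can record the fresh solution's reading as usual and go ahead with the batch.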